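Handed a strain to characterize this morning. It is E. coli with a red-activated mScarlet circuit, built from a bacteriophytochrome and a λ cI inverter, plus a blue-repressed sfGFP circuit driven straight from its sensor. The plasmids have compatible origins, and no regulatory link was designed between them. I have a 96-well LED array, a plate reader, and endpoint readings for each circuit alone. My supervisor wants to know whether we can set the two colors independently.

The maps say independent, and my instinct says that inducing mScarlet might cost a little GFP. Both thoughts ignore the protein I cannot see. When mScarlet is off, the cells are making cI to keep it off, and that can pull down a circuit with no intended cI target.

I will start by listing the states. Darkness means high cI with GFP permitted. Red alone means low cI with GFP permitted. Blue alone should mean high cI with GFP off, and both lights mean low cI with GFP off. The informative comparison is therefore darkness against red alone, and I provisionally expect more GFP in red. There is only one inverter, so I need not worry about two sharing a pool.

Next I will read both reporters over a full intensity grid, with zeros and independent cultures. Red needs points near 1–2 µW/cm², where the response could already be half maximal. Strong blue might trigger the red sensor, which would change my list. If the array pulses, I will log peak intensity times the fraction of time on.

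With P as background-corrected GFP per OD, I will calculate R = P(red alone) / P(dark). Above one fits suppression by cI, and below one fits burden. Near one might be independence, or the two might cancel.

Then I need the same sensor without its inverter beside the same GFP plasmid. If red no longer moves GFP, the inverter is implicated. I cannot call that a burden-matched control, since its response flips and its maximum may be about sevenfold lower.

If things remain ambiguous, I could delete mScarlet while keeping the inverter, then try a cI that cannot bind DNA. Neither check is established. The effect itself rests on thin evidence and does not appear in every pairing, so my answer must come from this plate.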